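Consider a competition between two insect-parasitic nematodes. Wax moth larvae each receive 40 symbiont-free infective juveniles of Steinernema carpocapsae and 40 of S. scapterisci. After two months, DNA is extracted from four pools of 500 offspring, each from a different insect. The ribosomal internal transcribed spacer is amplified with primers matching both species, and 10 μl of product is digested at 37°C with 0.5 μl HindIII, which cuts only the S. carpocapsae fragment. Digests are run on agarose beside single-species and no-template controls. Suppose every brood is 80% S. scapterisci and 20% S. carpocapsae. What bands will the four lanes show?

Each pool contains about 400 S. scapterisci and 100 S. carpocapsae, so both templates are well represented and should amplify with the shared primers. HindIII leaves the first product intact and, assuming one site, splits the second in two.

The minority species could be understated if strands from the two species reanneal in late PCR cycles, forming heteroduplexes that lack an intact site. Completely random pairing would leave only about 4% of the product cleavable, making the fragments very faint. That is the extreme case, however, since newly copied duplexes are perfectly matched and sequence divergence favours pairing within species. Some weakening is likelier than disappearance, especially with moderate cycle numbers. Incomplete digestion would act in the same direction, but several units of enzyme should suffice, and the pure S. carpocapsae control checks this.

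All four lanes should therefore show the same mixed pattern: a strong, uncut S. scapterisci band and two fainter, smaller bands matching the digested S. carpocapsae control, with sizes summing to that species' full amplicon. The no-template lane should be blank. The pattern shows that both species reproduced, but the intensities should not be read as an exact 80:20 ratio.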